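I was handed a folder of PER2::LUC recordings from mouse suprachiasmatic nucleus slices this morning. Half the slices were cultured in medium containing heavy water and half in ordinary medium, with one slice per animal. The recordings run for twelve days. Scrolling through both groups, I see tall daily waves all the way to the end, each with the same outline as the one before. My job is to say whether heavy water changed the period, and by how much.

Peaks, troughs, and crossings all recur at the same interval as long as a wave keeps its shape. They part company when the shape changes, and with only a few shallow cycles that can be enough to reverse an apparent treatment effect. If I had traces like that, I would analyze each landmark separately alongside a cosine fit before trusting any direction.

What I actually have is nearly two weeks of strong waves with a repeating outline in both groups. Nothing is pulling the landmarks apart, and any small timing error at either end gets divided across roughly ten intervals. One standard estimate will do.

I'll trim the initial transient, subtract the baseline, and fit a damped cosine over the same days for every slice. After my usual look at the residuals, I'll compare the fitted periods with Welch's t-test, since each slice comes from a different animal. Then I'll report the direction and size of the difference with its confidence interval.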